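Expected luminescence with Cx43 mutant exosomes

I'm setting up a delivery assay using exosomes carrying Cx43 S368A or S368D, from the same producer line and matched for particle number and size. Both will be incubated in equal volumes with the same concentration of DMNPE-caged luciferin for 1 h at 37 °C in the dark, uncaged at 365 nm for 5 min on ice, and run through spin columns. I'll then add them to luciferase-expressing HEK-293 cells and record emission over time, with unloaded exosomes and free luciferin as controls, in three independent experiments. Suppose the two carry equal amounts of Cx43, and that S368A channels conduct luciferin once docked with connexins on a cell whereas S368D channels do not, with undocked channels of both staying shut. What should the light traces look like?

A misleading difference between the traces could originate at loading, since neither unloaded exosomes nor free luciferin reveals how much substrate each preparation carries. If luciferin had to enter through Cx43, the mutations could affect loading as well as delivery. However, DMNPE-caged luciferin crosses lipid membranes by itself, and the undocked channels of both mutants are shut. With particle number, size, producer line and substrate concentration matched, loading should be similar. Mimicking a severalfold delivery difference would require a severalfold loading difference, for which there is no evident cause. Assaying a lysed aliquot of each with luciferase would confirm this.

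Uncaging produces charged luciferin, which is retained better, although imperfectly. Leakage, column carry-over and delivery by fusion or endocytosis could all produce light without channel opening. These routes should be similar for both mutants, so they would raise the shared baseline and narrow the contrast without reversing it. Keeping the preparations cold and using them promptly and in parallel limits leakage.

S368A should therefore give the earlier, steeper rise and higher peak, probably within minutes to tens of minutes, as docking lets luciferin reach cytosolic luciferase. The signal should then decline as the small payload is spent or dispersed. S368D should give a lower, flatter trace, probably somewhat above the unloaded background, while free luciferin should give a prompt signal that depends on its dose. The early excess of S368A over S368D is reasonably read as delivery through docked channels.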